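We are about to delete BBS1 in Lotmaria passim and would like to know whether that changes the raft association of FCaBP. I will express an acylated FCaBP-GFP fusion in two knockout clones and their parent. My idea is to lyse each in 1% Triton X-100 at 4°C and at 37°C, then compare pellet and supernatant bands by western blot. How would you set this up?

Each pair of bands records how much reporter survives the detergent at one temperature. Cold extraction leaves acylated reporters in the pellet and warm extraction releases them, so strains that release them at different points can give identical blots. The LpBBS2 mutant does this. It differs from wild type at 20°C, where its reporters dissolve while wild type's mostly pellet, presumably owing to weaker raft association. BBS1 loss may or may not do the same.

1. Extract the parent and both clones together at 4°C, 20°C and 37°C. Use 150 µL of temperature-equilibrated 1% Triton in PBS, at 10⁷ cells/mL, for 10 minutes.
2. Pellet at 1,000 × g for 5 minutes and resuspend in the same volume. Clear supernatants at 17,000 × g for 10 minutes without changing temperature.
3. Blot equal volumes, with cytosolic GFP controls for lysis.
4. Lower the middle temperature if every strain's reporter dissolves, or raise it if none does, then fix it.

Compare pellet-to-soluble ratios there across biological replicates, and report any consistent shift as changed detergent resistance.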